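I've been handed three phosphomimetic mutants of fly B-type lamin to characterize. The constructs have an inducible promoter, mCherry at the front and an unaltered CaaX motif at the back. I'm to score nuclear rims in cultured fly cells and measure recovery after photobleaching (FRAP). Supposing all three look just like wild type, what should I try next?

More cells would be the easy answer. But I'd only be recording where things end up, with no view of how they got there. If two mechanisms give the same endpoint, damaging one may barely register.

I remember this from annexin A2 on endothelial cells. Two proteases clip it to nearly the same size, so inhibiting either leaves a similar band, and a real culprit looks innocent.

What else could keep my lamin at the rim, apparently immobile? Its CaaX motif gets farnesylated, which ties it to membrane. I might write off three residues while that lipid does the holding.

So the farnesyl anchor could conceal poor assembly or import in my FRAP curves as well as my images. Next I'll change the CaaX cysteine to serine in all three mutants and in wild type, giving eight constructs with the originals. I'll score about 200 cells each at 24 and 48 hours and bleach like compartments. Since losing the anchor itself weakens the rim, I'll judge each serine mutant against serine wild type.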